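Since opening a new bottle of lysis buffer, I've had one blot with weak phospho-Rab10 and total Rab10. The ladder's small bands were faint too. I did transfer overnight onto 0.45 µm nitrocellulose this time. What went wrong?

Your small proteins most likely passed through the membrane overnight. Rab10 is only about 23 kDa, and 0.45 µm nitrocellulose retains small proteins less well during long transfers. The faint ladder bands are the giveaway, because the ladder never saw your lysis buffer.

Rerun the same lysates with these changes:

- Use 0.2 µm nitrocellulose or PVDF. If you only have 0.45 µm, go back to your previous transfer settings.
- Wet transfer at 100 V for about 60 minutes, kept cold, with 20% methanol and no SDS. If it has to go overnight, use 0.2 µm at 20 to 25 V in the cold room.
- Stain with Ponceau before blocking and check the 15 to 30 kDa region.

To confirm the cause, put a second membrane behind the first, where any small proteins passing through will show up. You can also Ponceau the original blot, though blocking may obscure the bands.

Include an older lysate that worked. If the transfer looks good and only the new samples are weak, check their protein concentration, then the new buffer's detergent content and whether protease and phosphatase inhibitors were added. Otherwise, keep using the bottle, and quantify from the repeat blot.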